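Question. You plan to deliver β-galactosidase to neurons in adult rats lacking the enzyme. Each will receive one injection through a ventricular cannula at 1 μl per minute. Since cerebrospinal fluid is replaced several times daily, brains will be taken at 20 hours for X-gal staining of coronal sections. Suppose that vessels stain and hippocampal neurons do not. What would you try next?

Model answer. The endpoint is timed by one rapid process, while the readout depends on another whose speed is unmeasured. A single early observation cannot separate a response that is coming from one that never will. Dissected fly brains show this: for unknown reasons, potassium induces their activity genes more slowly than light-driven firing does, so the customary one-hour harvest makes it look a poor stimulus.

Fluid turnover tells us when enzyme leaves the ventricles, but not when it builds up in neurons. The 20-hour sections may therefore understate delivery, prompting a needless dose increase.

I would change the collection time first. In mice given one ventricular dose, staining is mainly around vessels through 24 hours and appears in hippocampal neurons by 48. A similar lag in rats is only a suspicion, so I would keep the dose fixed and pilot 48, 72 and 96 hours. I would score vessels and neuronal layers separately, using wild-type sections for the pattern and untreated deficient rats for background. If delay is responsible, the later brains should show neuronal staining.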